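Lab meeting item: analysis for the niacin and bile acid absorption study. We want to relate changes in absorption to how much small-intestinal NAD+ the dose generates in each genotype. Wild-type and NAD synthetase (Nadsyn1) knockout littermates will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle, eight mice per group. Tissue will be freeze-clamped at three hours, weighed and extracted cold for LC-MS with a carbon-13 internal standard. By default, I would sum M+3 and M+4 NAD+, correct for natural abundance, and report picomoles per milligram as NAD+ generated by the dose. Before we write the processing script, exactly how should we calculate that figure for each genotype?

I need to settle what M+3 plus M+4 counts. The ring arrives with four deuteriums, and redox cycling removes the one at carbon 4, so summing both captures NAD+ whose ring came from the dose. Freeze-clamping and cold extraction limit degradation, and the internal standard corrects recovery.

Knockouts should accumulate labeled NaAD, which is one mass unit heavier than the corresponding NAD+. It should largely retain all four deuteriums and appear at nominal M+5, outside my sum, though it could interfere with a carbon-13 standard at M+5 if they coelute. Knockouts could also contain real labeled NAD+, because gut microbes can convert the dose to nicotinamide, which bypasses Nadsyn1. I therefore can't treat their signal as background.

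But does a labeled molecule mean an additional molecule? Intestinal NAD+ turns over within hours, so a large dose could label much of the pool simply by replacing NAD+ that would otherwise have come from unlabeled precursors. A pool that stays at 100 units with 50 labeled, and one that rises to 150 with 50 labeled, give the same default figure, although the gains are zero and 50. Replacement is also likely to differ between genotypes, since only wild types can use nicotinic acid directly. To explain a change in absorption through NAD+ availability, I need the gain, and the vehicle groups already let me estimate it.

For each mouse, I'll correct for natural abundance and overlap with the standard, confirming that NaAD separates chromatographically, then sum M+0 through M+4 and convert to picomoles per milligram. Within each genotype, I'll subtract the vehicle mean from the dosed mean and report that difference, with its confidence interval, as net NAD+ change at three hours. The genotype-by-treatment interaction tests whether the gains differ.

I'll report M+3 plus M+4 separately as dose-derived NAD+. Using it as the main figure would seriously risk crediting the dose with an increase that was really turnover.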